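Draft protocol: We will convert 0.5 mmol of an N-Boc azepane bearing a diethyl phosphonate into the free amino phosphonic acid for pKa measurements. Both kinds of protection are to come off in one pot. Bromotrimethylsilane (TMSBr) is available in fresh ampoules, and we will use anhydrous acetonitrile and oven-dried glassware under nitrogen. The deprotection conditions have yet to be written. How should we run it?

Comments: Moisture would be most people's first worry, but fresh reagent and dry handling take care of that. Consider instead that whatever is removed will share a solution with whatever is revealed. A procedure trusted to do one job can then alter the molecule elsewhere before anyone identifies it. Crystallographers meet this when an oxygen atom moves within a bound ligand, probably under the X-ray beam, while the original structure still seems to fit.

With TMSBr, the esters leave as ethyl bromide while the amine loses its Boc group. Any N-ethyl amine formed would probably survive desalting, and you would assign a mixture's titration curve to one compound.

Piperidines can be alkylated this way at room temperature without added base. Suspect the same of your azepane, and try these starting conditions on a small portion, scaling accordingly.

1. Slurry the substrate with 3-mercaptopropyl silica and triethylamine. The full batch needs 1.5–2 mmol of thiol and 3 mmol of base. Base alone could make matters worse.
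2. Add about five equivalents of TMSBr at 0 °C, then stir at room temperature until LC-MS shows complete deprotection.
3. Filter, evaporate, hydrolyse in aqueous methanol for an hour, and remove triethylammonium salts.
4. Look for a mass 28 units high and N-ethyl protons near 3.2 ppm. If they appear, use more thiol and less time.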